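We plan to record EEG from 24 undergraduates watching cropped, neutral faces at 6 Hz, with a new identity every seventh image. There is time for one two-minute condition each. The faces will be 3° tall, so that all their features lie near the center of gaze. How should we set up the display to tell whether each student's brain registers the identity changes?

Every image drives the 6 Hz base response, whereas identity changes drive harmonics of 6/7 Hz. Detection requires z = (summed identity amplitude − neighboring bins' mean) / their standard deviation to exceed 1.64.

Shrinking faces to 3° reduces that numerator, so with two minutes' noise, most young adults pass at some fixation positions and fail at others. The base response, excluded from the sum, almost always stays significant and gives no warning.

Enlargement raises detection until roughly 6.7°. Therefore, make the faces 6.7–12° tall, with fixation just below the nasion.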